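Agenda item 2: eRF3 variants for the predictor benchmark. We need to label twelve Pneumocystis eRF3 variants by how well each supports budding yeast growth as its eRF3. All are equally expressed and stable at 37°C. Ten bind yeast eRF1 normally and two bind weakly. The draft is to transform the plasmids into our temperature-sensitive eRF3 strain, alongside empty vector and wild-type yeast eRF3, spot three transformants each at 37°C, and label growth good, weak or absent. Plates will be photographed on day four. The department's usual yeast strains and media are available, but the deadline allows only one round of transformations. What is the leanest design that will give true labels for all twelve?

The photographs will record growth of cells containing two eRF3 proteins, the Pneumocystis variant and the temperature-sensitive yeast protein. The benchmark needs growth supported by the variant alone. An empty vector that fails at 37°C shows that the resident protein is insufficient, but does not show that it is absent or inert.

That distinction could change labels in either direction. Residual termination activity could lift an inadequate variant over the growth threshold. Conversely, an impaired resident protein that still binds eRF1 could exclude a variant that would work adequately alone, although results on such competition differ between labs. The two weak binders are most exposed to such competition, and wild-type yeast eRF3 would reveal neither effect. Three transformants would simply reproduce the error, with no second transformation available to resolve it.

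Other objections carry less weight. Expression and stability are equal at 37°C, so scoring should stay at that temperature. Independent transformants should expose an occasional suppressor, and dilution spots photographed on day four are adequate for three coarse categories.

A plasmid shuffle removes the resident protein and still takes only fourteen transformations, at the cost of several days of counterselection. It requires a standard deletion strain, which I expect the department holds, and test plasmids with a marker other than URA3. Shuffling only the weak binders would duplicate controls and split the labels across two backgrounds.

Transform all twelve variants and both controls, on non-URA3 plasmids, into a sup35 deletion strain maintained by a URA3 SUP35 plasmid. Counterselect three transformants each on 5-FOA at 37°C, scoring failure as absent growth. Confirm that survivors require uracil, then spot at 37°C and grade against wild type on day four. Interference in the temperature-sensitive strain is only a risk, but I am confident this design removes it.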